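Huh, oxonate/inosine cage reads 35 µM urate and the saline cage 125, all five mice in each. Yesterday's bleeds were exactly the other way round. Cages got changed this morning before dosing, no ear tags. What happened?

Almost certainly something got swapped, since ten mice won't reverse biologically overnight. My first suspect is the cards or mice at cage change. However, oxonate/inosine acts within an hour or two, so if you dosed and then bled by the same swapped cards, the cage labeled treated should still read high. In that case, suspect switched dosing solutions, sample tubes or plate layout.

Check the plate map, rerun both days' sera together, and compare body weights with earlier records to identify the cages. Ask whether dosing went by card or rack position, and inspect the leftovers, since oxonate suspensions are usually cloudy.

Set today's data aside, and restart after a washout or with new mice if treatment history remains uncertain. Mark tails now, and change one cage at a time.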